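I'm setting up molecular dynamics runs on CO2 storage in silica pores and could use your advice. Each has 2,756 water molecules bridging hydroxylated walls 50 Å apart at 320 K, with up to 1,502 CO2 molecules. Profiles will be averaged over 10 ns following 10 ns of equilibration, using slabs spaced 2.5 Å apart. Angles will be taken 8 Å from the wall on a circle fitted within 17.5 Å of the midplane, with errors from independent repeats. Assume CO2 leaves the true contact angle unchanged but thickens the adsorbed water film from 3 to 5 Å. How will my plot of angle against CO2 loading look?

Your plot should be essentially flat, within the scatter between repeats.

With the wall separation and the true angle at the solid both fixed, the central meniscus keeps the same curvature. Forcing a circle onto it could create a false trend if the fit included the region where the bridge flares into the growing film. However, your fit stops 7.5 Å from each wall, and you read the angle at 8 Å. Even the 5 Å film ends about one slab short of the fitted region. Its diffuse edge might nudge the outermost points, but the dozen or so other slabs constrain the circle, and gravity is negligible at this size. A circle is therefore a good description at every loading.

The plateau will sit above the angle at the wall, because your measuring plane is 17 Å from the midplane and the wall is at 25 Å. The measured cosine is 17/25 of the true one, so a true 30° would read roughly 54°. That offset is the same throughout the series.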